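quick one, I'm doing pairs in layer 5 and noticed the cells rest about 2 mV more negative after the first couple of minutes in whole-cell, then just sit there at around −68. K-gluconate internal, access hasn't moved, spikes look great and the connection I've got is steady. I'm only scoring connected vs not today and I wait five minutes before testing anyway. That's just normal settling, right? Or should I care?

Yes, that's normal settling. A couple of millivolts over the first few minutes is expected as the K-gluconate equilibrates with the cell and the seal tightens. With stable access, healthy spikes and a steady connection, it won't affect your scoring, and your five-minute wait already covers it. Carry on.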